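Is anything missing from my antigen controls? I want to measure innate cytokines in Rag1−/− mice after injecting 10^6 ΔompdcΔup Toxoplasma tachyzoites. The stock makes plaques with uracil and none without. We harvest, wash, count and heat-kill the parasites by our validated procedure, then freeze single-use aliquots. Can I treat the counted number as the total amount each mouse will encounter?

Yes, you can use the counted number as the dose.

The time to doubt it is when an auxotroph goes into an animal alive. A strain that cannot grow in unsupplemented medium may still divide slowly in a mouse, probably on traces of nutrient, and an immunodeficient host may fail to contain it. In that case you would measure the lowest uracil concentration that permits growth and compare it with that of a strain your mice tolerate.

Your parasites are heat-killed before injection. No amount of uracil will make dead tachyzoites divide, so a titration could not change your decision.

Carry on with your normal batch checks. Confirm killing by putting a treated aliquot on fibroblasts with ample uracil, alongside untreated parasites as a positive control. The supplement matters because survivors would otherwise stay hidden. Mix each aliquot well, include a vehicle-only group, and monitor the animals under your approved protocol, since dead material can still cause inflammation. Report the dose as 10^6 heat-killed tachyzoite equivalents per mouse.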